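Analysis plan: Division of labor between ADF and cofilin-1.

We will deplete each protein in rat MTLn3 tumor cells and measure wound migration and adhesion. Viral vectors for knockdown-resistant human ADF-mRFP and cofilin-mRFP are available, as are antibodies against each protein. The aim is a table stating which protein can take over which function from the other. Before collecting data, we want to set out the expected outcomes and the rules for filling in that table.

Every negative entry will rest on an untagged protein. In these cells, ADF-mRFP corrects the increased wound migration caused by ADF loss, yet only untagged ADF reduces migration after cofilin-1 loss. Using the available vectors alone would therefore put a wrong entry in the table, with an apparently validated reagent behind it. Lower activity, poorer access to partners and lower expression of the fusion are all possible explanations.

We do not expect removing the tag to make every swap work. ADF fails to replace cofilin in adhesion in either form, and cofilin fails to replace ADF in migration in either form. Other expression levels might behave differently.

The work will proceed in four steps.

1. We will make untagged, knockdown-resistant ADF and cofilin-1 in the existing backbone.
2. Each knockdown experiment will include control cells, unrescued cells, add-back of the depleted protein, the tagged paralog and the untagged paralog. Add-back will use both forms, so that every construct is checked against its own knockdown.
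3. Tagged and untagged forms will be compared on the same immunoblot with the antibody against that protein. Where the untagged form is more abundant, we will match doses before assigning any difference to mRFP.
4. Each construct will be compared with unrescued and control cells, separately for each direction and each readout that the knockdown alters.

Rescue by either form will be entered as substitution at the expressed dose, with no claim about native levels. Where only the untagged form rescues, later experiments will use it. Where the untagged form cannot be tested or is poorly expressed, the entry will describe the fusion alone.

We will enter a function as paralog-specific only when the depleted protein restores it and the untagged paralog fails, despite adequate expression and successful self-rescue.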